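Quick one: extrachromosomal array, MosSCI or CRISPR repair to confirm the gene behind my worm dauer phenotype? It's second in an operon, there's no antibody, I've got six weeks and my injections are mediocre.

Go with CRISPR repair, assuming your allele is a point mutation or small indel. It takes only a few good injections, preserves operon expression and needs no antibody. MosSCI demands more cloning and better injections, so I'd skip it.

Order two nearby guides and single-stranded donors with roughly 35-base arms, cutting within about 10 bases of the lesion. Include silent changes that block recutting and add a restriction site. A good starting mix is 250 ng/µl Cas9, 100 ng/µl tracrRNA, 56 ng/µl crRNA, 110 ng/µl donor and 40 ng/µl rol-6 marker plasmid. Incubate Cas9 with the RNAs for 15 minutes at 37°C before adding DNA, and spin the mix hard to prevent clogs. Practise injecting while the reagents ship.

Inject 20 to 30 young adults, raised at 15°C if they're temperature-sensitive dauer formers. Single about 24 to 48 F1s from the plates with most rollers, genotype after they lay, and sequence homozygous F2s. Aim for two independent lines by week four. Score at least 100 animals per line in three assays beside mutant and wild type, on the same incubator shelf, because a degree can shift dauer frequency considerably.

Repair proves that the lesion is causal, but a deletion or RNA processing defect could also affect downstream genes in the operon. For those alleles, check the neighbours by RT-qPCR. Order an independent allele now, if one exists, for a complementation test that needs no injections.

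An array is the better choice for a large deletion, and your fallback if there are no edits by week three, provided the allele is recessive. Fuse the promoter upstream of the operon's first gene to your gene's genomic sequence and 3' UTR, since the DNA immediately before yours may contain no promoter. Inject at 5 to 20 ng/µl with a fluorescent marker and carrier to 100 ng/µl, then compare carriers with their non-carrier siblings in three lines.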